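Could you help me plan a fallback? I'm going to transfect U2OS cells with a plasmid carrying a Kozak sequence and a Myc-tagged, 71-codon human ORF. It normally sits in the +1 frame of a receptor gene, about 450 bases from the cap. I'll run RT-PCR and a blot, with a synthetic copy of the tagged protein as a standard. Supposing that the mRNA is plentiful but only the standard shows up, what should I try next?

The antibody and transfer would ordinarily be the first suspects, but a visible standard would show that both work.

I would look at the fact that you have transplanted a start site from deep inside one message to near the front of another. The machinery that selects such sites can respond to much more than the few bases around them, so a site can be copied perfectly and still be little used in its new home. In your plasmid, a short stretch of vector replaces 450 native bases. If ribosomes pass over the AUG as a result, you could spend weeks trying to stabilise a protein that is hardly being made.

An internal ORF with just a Kozak sequence can fail in exactly this way, and restoring its upstream sequence can bring up a clear band, even though competing AUGs come back with it. Why is unknown, and it is documented for only one gene, but I'd test it before reaching for proteasome inhibitors.

Put back everything from the transcript's 5′ end, once intact and once with the upstream AUGs mutated. The second may yield more. Compare both with your original for protein and mRNA, staying with plasmids in U2OS. Transfected mRNA may understate the gain, and cell-free translation may even favour the construct that fails in cells.

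To see whether skipping is responsible, tag the product of a downstream AUG in another frame. Use the same 3′ sequence in every construct, since that addition can itself alter expression. If the short leader lets ribosomes through, it should give less microprotein and more downstream product at similar mRNA levels.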